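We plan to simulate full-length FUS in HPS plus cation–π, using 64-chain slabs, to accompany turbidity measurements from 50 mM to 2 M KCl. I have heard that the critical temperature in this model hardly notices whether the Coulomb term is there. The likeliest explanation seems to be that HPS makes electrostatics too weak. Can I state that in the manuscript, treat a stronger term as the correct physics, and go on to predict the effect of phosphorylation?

The effect is real. For full-length FUS in this model, taking out the Coulomb term leaves the critical temperature, Tc, the same within statistical error, and doubling it accomplishes little. Real condensates, meanwhile, dissolve above about 125 mM KCl and return above 1.5 M.

You can offer weak electrostatics as a possible explanation, but you cannot state it as the cause. The real response could instead depend on things the model leaves out, such as ion binding or screening of cation–π contacts. A stronger term makes Tc respond without being shown to be physically right, so it does not justify predictions about phosphorylation.

You can still build the salt simulations as follows.

1. Retain the cation–π attraction. Without it, the prion-like domain, residues 1–163, wrongly has a higher Tc than the whole protein.

2. Write the energy as U = U_HPS + U_cation–π + χU_DH, with U_DH the Debye–Hückel term, and take χ = 4 for low salt. This is the step that matters most. Alter the prefactor alone and keep the screening length as it was.

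3. Determine Tc for that reference. Expect it to lie about 4% above the unscaled value, with the whole protein still above its prion-like domain.

4. Run at a model temperature of 400 K, just under the reference Tc, and reduce χ to 2. The condensate dissolves, mimicking intermediate salt. Any slight loss of attraction can melt it that close to Tc, so this will not confirm your explanation.

5. For recondensation at high salt, use χ = 1 and strengthen the hydrophobic attraction by 10%, including that of the cation–π pairs.

In the manuscript, call the factor of four an empirical choice, and show the three settings beside your turbidity curve as qualitative regimes without assigned KCl concentrations. Leave phosphorylation out of this paper, and go ahead with χ = 4 as your reference.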